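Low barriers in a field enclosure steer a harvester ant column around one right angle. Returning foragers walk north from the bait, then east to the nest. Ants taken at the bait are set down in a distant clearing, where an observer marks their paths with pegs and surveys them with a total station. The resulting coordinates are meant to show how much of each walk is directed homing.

The usual rule ends homing at the first sharp turn, but route following also produces a turn, so the rule cannot separate it from search.

Put release at (0, 0), the fictive bend at (0, a) and the nest at (b, a). Suppose an internal estimate of progress triggers the change of leg, with no odour or landmark required. The ant then turns at (0, fa). Since f may be only 0.4–0.8, a short run cannot establish search.

The next heading separates the possibilities. Retracing predicts 90°, backtracking predicts 180°, and direct homing predicts atan2(b, a − fa). With equal legs and f = 0.5, that last bearing is about 63°. Search predicts no shared direction.

Therefore, average the n ants' post-turn unit vectors and call the resulting length r. Scattered vectors cancel, so Z = nr² above about 3 indicates direction. Compare the mean's 95% confidence interval with the predictions, and test headings against individual nest bearings with a paired circular test. Repeat until segments scatter.

Support comes from one species, and three-legged routes need not be replayed leg by leg, so verify every segment.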